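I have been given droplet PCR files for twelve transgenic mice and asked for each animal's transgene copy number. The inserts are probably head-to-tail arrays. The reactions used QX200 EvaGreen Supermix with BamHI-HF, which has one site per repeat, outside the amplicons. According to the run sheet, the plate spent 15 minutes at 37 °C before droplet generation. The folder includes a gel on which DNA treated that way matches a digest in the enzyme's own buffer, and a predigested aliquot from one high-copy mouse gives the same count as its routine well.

Droplets count separate pieces of DNA, so an array reveals its copy number only after its repeats have been cut apart. That would worry me if this plate had gone directly from room-temperature setup to the droplet generator. BamHI-HF can leave genomic DNA mostly intact in this mix under those conditions, making many copies look like few.

But this plate was held at 37 °C first. The gel covers the actual enzyme, mix and temperature, and the matching predigested aliquot supplies the evidence about repeat separation that a smear alone cannot. I have no reason to repeat the digestion or adjust the counts.

I will get on with the normal analysis. After checking droplet totals and blanks, I will set thresholds between the clusters and convert each negative fraction to mean occupancy by taking its negative natural logarithm. For each mouse, I will correct for any dilution difference, divide transgene by reference, and multiply by two for a diploid autosomal reference. Those values and their confidence intervals can go to the colony manager.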